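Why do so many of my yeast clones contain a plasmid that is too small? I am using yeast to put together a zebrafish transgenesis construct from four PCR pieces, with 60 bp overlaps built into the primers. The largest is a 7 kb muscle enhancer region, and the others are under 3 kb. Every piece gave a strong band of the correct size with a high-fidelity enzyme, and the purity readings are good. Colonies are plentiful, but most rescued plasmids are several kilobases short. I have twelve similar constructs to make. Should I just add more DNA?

First find out whether the 7 kb piece reaches its intended ends. Long PCR products sometimes do not, even when the enzyme rarely miscopies a base. An absent overlap would remove less than 1% of that fragment, which neither agarose nor a spectrophotometer will show. Yeast can circularize the marker and origin without it, probably by end joining, and adding more DNA that lacks the overlap is unlikely to help.

1. For each fragment, design two primers of around 20 nucleotides that match the outermost bases of its overlaps. Do not substitute the long cloning primers, which would rebuild the ends and give a false pass.
2. Dilute the purified fragments and use each as a PCR template. Add a reaction without template, and use a correct assembly as a positive control if you have recovered one.
3. Compare the reactions. A band from the control with none from the fragment suggests incomplete ends. No band from either means the PCR needs troubleshooting. A band from the fragment tells you that at least some copies are intact.
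4. Amplify any failing piece afresh from its original source with another polymerase, and repeat the check. This is the change most likely to matter, so try it before lengthening primers or dividing the enhancer. PrimeSTAR GXL is a reasonable candidate despite its higher stated error rate. Keep your present enzyme for pieces that pass.
5. Transform with roughly 50 fmol of each verified fragment.
6. Test colonies by PCR over all four junctions, and track correct clones as a share of those tested. Expect some faulty assemblies to remain. If the junctions on either side of one piece keep disappearing, remake that piece.
7. Sequence each finished construct before using it in fish.

The evidence behind this is thin: the end loss is inferred from PCR behaviour, and its mechanism is unknown. Try it on one construct and see whether your share of correct clones improves before remaking DNA for the other twelve.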